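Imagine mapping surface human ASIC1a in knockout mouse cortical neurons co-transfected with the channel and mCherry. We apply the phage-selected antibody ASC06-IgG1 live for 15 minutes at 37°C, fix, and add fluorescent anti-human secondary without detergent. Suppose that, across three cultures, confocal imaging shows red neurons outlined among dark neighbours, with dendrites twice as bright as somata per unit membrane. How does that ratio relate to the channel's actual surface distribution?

An antibody applied to living neurons cannot cross the plasma membrane, so it binds only epitopes exposed to the medium. Because we then add the secondary without detergent, we detect essentially the antibody that remains on the outside, and the large pool of channel in the endoplasmic reticulum stays unseen. The outlined appearance of the cells is what we expect from such labelling. In thin cultures, the antibody reaches somata and dendrites about equally well, so the fluorescence per unit membrane should scale with the local density of channel.

This depends on the antibody binding ASIC1a and little else, and with a phage-selected reagent we might wonder whether it also recognises another neuronal surface molecule. If such a molecule were abundant on dendrites, it could produce the ratio by itself. However, the untransfected neighbours test this in every field. They are knockout neurons with their own somata and dendrites, exposed to the same primary and secondary antibodies, and they are dark. Any cross-reacting molecule would have to appear only in the transfected cells, and we have no good reason to expect that. Since the staining follows expression of the channel, we can attribute it to human ASIC1a.

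The comparison between compartments is also made within each neuron, so differences in expression from cell to cell largely cancel. By expressing the signal per unit membrane, we have already allowed for the different shapes of thin dendrites and rounded somata, and agreement across three cultures makes a peculiarity of one preparation unlikely.

We can therefore take the ratio at face value, as an approximate measure of relative surface density. In these transfected neurons, dendritic membrane carries about twice as much human ASIC1a per unit area as somatic membrane.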